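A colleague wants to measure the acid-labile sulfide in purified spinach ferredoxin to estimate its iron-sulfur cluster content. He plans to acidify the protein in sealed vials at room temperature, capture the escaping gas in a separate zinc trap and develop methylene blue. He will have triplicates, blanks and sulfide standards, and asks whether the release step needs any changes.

His release step suits his purpose. Omitting ascorbate and heating with zinc in trisodium phosphate is advice for measuring alkali-labile protein sulfur, where concentrated ascorbate sharply reduces albumin's signal in hot, dilute NaOH. He is measuring the acid-labile pool, and his protein never meets hot alkali, so that problem does not arise. Borrowing the alkaline recipe would add sulfide from the protein itself and obscure the cluster sulfide. He should carry standards through the same vials, subtract blanks, express sulfide per mole of protein and proceed with acid release.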